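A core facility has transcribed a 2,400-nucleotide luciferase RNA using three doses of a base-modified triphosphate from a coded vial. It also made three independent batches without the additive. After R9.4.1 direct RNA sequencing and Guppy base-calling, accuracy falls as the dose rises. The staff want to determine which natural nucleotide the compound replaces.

A site's miscalls combine its usual background, any effect of its own modification, and disturbance from modified neighbors. That last contribution may explain why U, already the weakest call, can gain most in pooled counts when C is modified.

To remove background without pooling, take mismatches / (matches + mismatches) per position and subtract the same position's additive-free mean. Compare the 120 highest-scoring sites with the 120 lowest. Choose the base enriched among the highest relative to both the lowest and the entire RNA, treating it as provisional until known standards behave likewise.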